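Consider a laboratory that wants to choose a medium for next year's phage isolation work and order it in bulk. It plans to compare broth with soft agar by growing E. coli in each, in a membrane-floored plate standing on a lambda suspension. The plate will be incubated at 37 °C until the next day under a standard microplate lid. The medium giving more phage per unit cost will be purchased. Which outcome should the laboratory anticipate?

The phage in each well comes from two processes: diffusion through the membrane and multiplication on the host. Diffusion alone can bring a well to the reservoir's titre, so enrichment is the excess over wells without bacteria. The final yield also depends on how the wells are covered.

Under a loose lid, this system yields lambda from broth and none from 0.5% agar. The cost calculation would therefore appear to show that agar is worthless. Under adhesive PCR film, however, agar does yield phage, and broth titres rise as well. Both inputs to the purchasing decision would be too low, and one would be a false negative.

The comparison should be made in sealed wells, with replicates of each medium and host-free controls. Agar is mixed with phage buffer, and every well is filtered and titred separately. For other hosts or incubations in the coming year, the benefit needs checking on a half-sealed, half-lidded plate over a known phage. The laboratory should repeat any lidded negatives under film and base its order on the sealed yields.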